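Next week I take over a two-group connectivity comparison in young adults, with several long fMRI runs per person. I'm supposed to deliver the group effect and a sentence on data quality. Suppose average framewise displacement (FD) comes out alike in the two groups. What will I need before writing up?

A rushed write-up would say that motion cannot explain the effect. That overreaches, since magnitude represents only about half the variance across FD features in young adults. My groups could still differ in spikiness, frequency content or autocorrelation.

I'll standardize run-averaged distribution, spectral and Hurst features, take about five principal components, and compare the groups on them. Then I'll see whether the effect survives adding them to mean FD. Because their influence on connectivity is unsettled, I'll treat this as a robustness check and deliver both estimates.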